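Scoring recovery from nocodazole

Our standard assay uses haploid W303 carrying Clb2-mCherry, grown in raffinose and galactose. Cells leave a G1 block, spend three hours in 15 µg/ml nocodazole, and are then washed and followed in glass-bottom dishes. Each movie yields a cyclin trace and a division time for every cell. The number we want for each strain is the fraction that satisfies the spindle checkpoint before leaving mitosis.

Under these conditions, expect roughly six in ten cells that fully degrade Clb2 to begin while Mad2 remains at kinetochores. Counting them all as recovered inflates satisfaction about 2.5-fold. Washout may itself favour this slippage, because the arrest probably weakens as kinetochores gradually reattach.

1. Include Mad2-GFP and film from G1, taking eleven planes 0.3 µm apart so that small foci are captured.
2. Average background-subtracted Clb2 across mother and bud, smooth it, and mark the start of sustained decline. This dates APC/C activation.
3. Tally arrested cells and those losing under half their signal in 90 minutes separately, since neither has completed degradation.
4. Deconvolve, maximum-project and Laplacian-of-Gaussian filter the GFP stacks to emphasize spots. Each cell's maximum is its index.
5. Use 1.1 times the highest G1 index as the cutoff, because G1 supplies the unlocalized baseline. Confirm that neighbouring cutoffs agree.
6. Classify at degradation onset, calling values above the cutoff slippage and those below satisfaction. This is the decisive step, because slipping cells can also pause and then divide.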